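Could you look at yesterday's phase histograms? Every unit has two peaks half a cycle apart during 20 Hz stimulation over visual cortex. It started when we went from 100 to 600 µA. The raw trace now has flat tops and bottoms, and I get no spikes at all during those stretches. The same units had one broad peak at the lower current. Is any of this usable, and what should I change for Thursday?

From your description, the amplifier or digitizer is almost certainly saturating at 600 µA. Spikes vanish at both extremes of the artifact, leaving two detection windows per cycle, and those make your two peaks.

Don't use those blocks for phase locking or firing rates, since filtering cannot recover clipped spikes. The 100 µA data are probably usable, provided that the raw trace is unclipped and spike shape is constant across phase. Baseline is fine, as is recovery once the amplifier has settled.

For Thursday, measure the artifact at 100 µA and scale it up to predict where you hit the input limit. Lower the gain or widen the input range if you can. Raising the hardware high-pass to about 300 Hz also helps if it precedes the saturating stage, though you lose the LFP. Then shrink the artifact with a low-impedance reference close to the recording site, and clear any saline bridging to the stimulation electrodes. Digital referencing won't fix clipping.

Before collecting data, step through 100, 200, 300, 450 and 600 µA while watching the unfiltered trace, keeping peaks below about 70% of the range. If 600 still clips, run your series up to the highest clean current. As a final check, add known spike waveforms to the raw data at random times and confirm equal recovery across phases.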